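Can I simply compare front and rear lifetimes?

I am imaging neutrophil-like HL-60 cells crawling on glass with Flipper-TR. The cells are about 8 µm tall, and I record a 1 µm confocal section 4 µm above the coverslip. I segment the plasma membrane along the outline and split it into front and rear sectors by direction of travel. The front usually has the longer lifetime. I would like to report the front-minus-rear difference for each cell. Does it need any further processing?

Best answer: Your direct comparison is fine. Edge lifetimes need extra care when the section lies at the bottom of a cell on a rigid substrate. There, adhered membrane reads about 0.25 ns below free membrane, and the mixture at the outline gives a 1–2 µm rim that persists without actin dynamics. In such images, you would look past the rim for a longer decline and judge it against actin-arrested cells.

Your thin section is 4 µm above the glass, so it contains no adhered membrane. Front and rear are both free membrane, and that offset cannot create the difference between them. You have no rim baseline to subtract, and trimming the outer 2 µm would discard the very membrane you want.

Keep internal membranes out of the mask, collect enough photons per sector and fit both sectors identically. Calculate τ_front − τ_rear for each cell, then summarise the paired differences across independent preparations. Report the result in nanoseconds, since lipid composition also affects the probe and conversion to tension needs a calibration for your cells.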